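Reading hastily, I'd have guessed that isolating a mouse makes it more attentive to others, and so better at learning fear by watching them. In C57BL/6J mice, solitary housing from a day beforehand actually weakens the later learning. No one knows why.

Then there are purified adult rat beta cells, which make insulin. Glucocorticoids prompt them to divide, but a week's wait in serum-free medium can remove that response without killing them, also inexplicably. In both cases, a harmless-looking holding arrangement changes what comes next.

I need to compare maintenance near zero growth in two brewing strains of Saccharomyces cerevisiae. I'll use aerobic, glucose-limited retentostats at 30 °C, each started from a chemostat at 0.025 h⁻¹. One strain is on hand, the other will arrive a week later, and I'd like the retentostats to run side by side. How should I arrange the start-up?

One of my cultures could end up parked, and parked cells needn't stay the same cells. The chemostat would be my solitary cage or serum-free week. The mice also warn me against guessing that longer practice at scarcity must help. I might instead make the first strain look wasteful.

In recombinant Komagataella phaffii at this rate, 18 days of chemostat instead of 12 can almost double subsequent maintenance, with lower viability and yield. The mechanism is unknown, and I can't assume that my yeast behaves likewise. Still, I'll leave the first strain frozen until the second arrives, inoculate together, confirm steady state, and switch both at about seven volume changes. Before tolerating any mismatch, I'll compare replicated 12-day and 19-day chemostats of one strain, which should show whether the extra week changes its retentostat maintenance.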